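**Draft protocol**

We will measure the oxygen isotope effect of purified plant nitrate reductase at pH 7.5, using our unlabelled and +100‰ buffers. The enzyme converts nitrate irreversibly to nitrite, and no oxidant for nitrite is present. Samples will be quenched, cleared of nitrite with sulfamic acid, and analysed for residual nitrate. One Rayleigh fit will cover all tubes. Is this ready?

**Comments**

Nitrite would contaminate the nitrate measurement, but the sulfamic acid deals with that.

Pooling across labels gave me pause, since free terms absorb whatever a model describes poorly. NMR fits of fat report absent crystal forms, probably because one rigid curve misdescribes the real crystals. Similarly, isotope effects fitted to rapidly exchanging nitrite can drift with the water's label, probably through missed exchange.

For that to happen, water oxygen must reach the measured pool. Nitrate doesn't exchange under these conditions, and your nitrite cannot return to nitrate, so there is no route. Go ahead.

1. Sample across a wide range of nitrate consumption.
2. Regress ln(1 + δ¹⁸O/1000) on the log of the fraction remaining, using all tubes.
3. Report the isotope effect from that single slope.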